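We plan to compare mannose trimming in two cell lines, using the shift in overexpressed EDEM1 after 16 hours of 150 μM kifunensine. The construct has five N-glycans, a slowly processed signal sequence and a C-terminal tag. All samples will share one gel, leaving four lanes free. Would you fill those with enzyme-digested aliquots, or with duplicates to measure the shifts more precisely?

Most people would worry about variation between gels, but your samples will all run together.

My concern is that one distance is standing in for one chemical change. When different species land in the same place, the measurement adds them up under the name you expected. Plant engineers meet this when a booster enzyme raises a native compound that leaves a chromatography column almost together with their product, taxadiene. Yield seems to rise, and replicates agree, because the treatment itself creates the interference.

Your treatment may also change two things. Retained mannoses would add 0.8–3.2 kDa, and a signal sequence left attached would add about 2–4 kDa. You would overestimate trimming, and if the lines differ in polypeptide processing, you might rank them wrongly.

Choose the digests, and use PNGase F. After this long, high dose, overexpressed EDEM1 migrates more slowly than its control even without N-glycans, so mannose cannot account for the entire shift. Delayed signal cleavage is a reasonable but unconfirmed explanation, and the effect needs checking in each line. Denature all four lysates, confirm that digestion is complete, and load each digested control beside its treated partner. For each line, subtract the apparent mass difference after digestion from the difference before it, and compare those rough glycan contributions.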